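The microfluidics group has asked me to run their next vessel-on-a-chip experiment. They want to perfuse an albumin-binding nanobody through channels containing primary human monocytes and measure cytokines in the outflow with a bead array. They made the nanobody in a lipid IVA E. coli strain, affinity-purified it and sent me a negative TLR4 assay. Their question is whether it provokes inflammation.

Monocytes on a chip still sense bacterial products that TLR4 assays miss, so I could wrongly blame the nanobody. I'll first tumble it with washed polymyxin B resin, 200 µl per milligram, for 8 hours at room temperature. Success isn't established for this protein, so I'll compare equal concentrations before and after on THP-1 reporters carrying extra CD14, TLR4 and MD2, looking for buffer-level activity. A good lipopeptide response from CD14-poor cells wouldn't reassure me, since they can underread these contaminants. One channel will get identically processed empty-vector material.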